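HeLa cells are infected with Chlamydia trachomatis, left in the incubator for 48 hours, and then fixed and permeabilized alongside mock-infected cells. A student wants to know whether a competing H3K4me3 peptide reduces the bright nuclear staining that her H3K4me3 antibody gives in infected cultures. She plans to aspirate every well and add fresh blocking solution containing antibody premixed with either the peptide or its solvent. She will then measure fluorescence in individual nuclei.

**1. When can replacing the liquid in every well shrink an infection's methylation phenotype?**

It can happen when living infected cells receive fresh medium partway through infection. Feeding at 24 hours partly suppresses hypermethylation at 48 hours, perhaps by resupplying demethylase cofactors, although the mechanism is unproven. Such experiments call for untouched infected wells and, preferably, dosing into the existing medium.

**2. Could this student's solution change have that effect?**

No, because her cells are already fixed when she makes it. They completed the infection undisturbed, and their enzymes are no longer adding or removing methyl groups. Fresh blocking solution cannot feed them. The peptide acts on antibody binding, while the amount of histone methylation stays as it was at fixation.

**3. How should she proceed?**

She should exchange the solutions as planned, matching antibody concentration, solvent, incubation time, and washes. She should then image at identical settings, mask out the DAPI-positive inclusions, and compare nuclear intensities between peptide and solvent wells. A drop indicates that the peptide competes for the antibody producing the stain.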